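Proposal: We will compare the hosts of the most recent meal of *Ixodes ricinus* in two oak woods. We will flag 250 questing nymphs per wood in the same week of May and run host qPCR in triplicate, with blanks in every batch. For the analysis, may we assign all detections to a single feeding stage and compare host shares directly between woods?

Review: Seasonal loss of DNA is the usual objection, but both woods are sampled in the same week. I paused longer over tracing an enduring molecule to one origin, since such molecules can end up where they mislead. An RNA spot, for example, may lie far from the gene it supposedly marks, possibly through migration. In adult ticks, larval DNA can survive two molts, so even a sole detection may not be the latest meal. Evidence for that varies among labs, and anyone studying adults should check it.

That confusion needs an earlier feeding stage, and a questing nymph has fed only as a larva. Your analysis is sound. Assign the detections to the larval meal, count each host once per tick, divide by all host detections in that wood, and compare these shares of detected meals.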